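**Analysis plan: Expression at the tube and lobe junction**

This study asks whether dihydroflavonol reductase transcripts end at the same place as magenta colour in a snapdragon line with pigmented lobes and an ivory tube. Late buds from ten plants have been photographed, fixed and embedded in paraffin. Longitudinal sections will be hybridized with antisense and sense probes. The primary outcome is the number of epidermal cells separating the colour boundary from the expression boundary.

Both boundaries will be measured on the same section, since whole bud photographs map poorly onto shrunken slices. Magenta can persist through embedding until dewaxing and processing remove it. We will therefore photograph each unstained section in wax, and no slide will be dewaxed until its images have been checked. After hybridization, matching fields will be imaged, aligned by anatomy and scored independently. Because support for retention is qualitative, we will first compare a trial section with fresh tissue, reverting to fresh photographs and landmarks if its colour is lost or blurred.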